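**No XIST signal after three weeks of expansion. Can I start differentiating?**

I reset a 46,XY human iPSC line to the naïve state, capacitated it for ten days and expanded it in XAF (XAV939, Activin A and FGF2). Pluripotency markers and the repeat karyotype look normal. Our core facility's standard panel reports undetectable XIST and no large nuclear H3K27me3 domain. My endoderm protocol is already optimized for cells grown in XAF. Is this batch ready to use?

**Best answer**

XIST clouds and large H3K27me3 domains appear when a cell silences an X chromosome, as the RNA coats it and recruits repressive machinery. Both are missing if the cell has no inactive X to begin with, or if its inactivation has eroded.

Erosion is the worry in female lines after resetting and capacitation. Those cells can lose XIST within weeks in XAF despite its continued Wnt inhibition, so the limited evidence favors expanding them in E8. You would then count nuclei that had lost both XIST and the H3K27me3 domain. Biallelic XACT would not settle the matter, since a freshly inactivated X can still express it.

Your line, however, is 46,XY. Its only X should be active, so the report is exactly as expected, and there is no inactive X for a different medium to preserve. Keep the cells in XAF and begin your endoderm protocol with the usual controls. As with any reset line, most imprints will have been erased, which matters if your question depends on them.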